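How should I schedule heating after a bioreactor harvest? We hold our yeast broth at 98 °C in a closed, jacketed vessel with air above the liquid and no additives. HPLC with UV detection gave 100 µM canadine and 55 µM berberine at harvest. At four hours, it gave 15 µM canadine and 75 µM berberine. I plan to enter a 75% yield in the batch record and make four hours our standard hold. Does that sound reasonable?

Your canadine fell by 85 µM while your berberine rose by only 20 µM. That 65 µM gap suggests you are emptying the vessel too soon. The first oxidation step removes the canadine peak, but the partly oxidized compounds thought to follow it take much longer to become berberine. A day and a half of heat can produce several times what four hours does.

Your 75% also includes berberine that was there at harvest. The net figure is (75 − 55)/100, or 20%.

On the next batch, budget for 36 hours and draw replicate samples at harvest, at four hours, and at hours 12, 24, 36 and 48. Keep the fill level and stirring consistent. Set the standard hold where berberine no longer climbs beyond replicate scatter between those samples. Checking just one extra hour could hide a slow rise. Until the curve flattens, treat the gap as possible product.

Don't promise a final yield yet. Small cultures can reach 60–80%, but reactor broth may give nearer a third, for reasons that remain untested. Redo the curve whenever the vessel, aeration, medium or temperature changes.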